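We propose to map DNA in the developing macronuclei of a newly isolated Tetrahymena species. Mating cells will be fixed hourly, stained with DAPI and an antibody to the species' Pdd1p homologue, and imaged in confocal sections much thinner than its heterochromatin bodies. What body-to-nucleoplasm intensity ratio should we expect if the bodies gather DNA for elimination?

Blur from surrounding nucleoplasm would be the usual concern, but your thin sections largely dispose of it. The weaker assumption is that one stain gives equal signal per unit of target in two different environments. Where it doesn't, even their rank order can flip.

In the familiar laboratory Tetrahymena, these bodies are DAPI-dim but intensely stained by anti-DNA antibody, so they probably concentrate DNA. I therefore suspect that your ratio will fall below 1 even if you are right, tempting you to abandon a sound hypothesis. Because the cause is unknown, I can't promise that your species behaves alike, or that a different dye would help.

Please add an antibody that binds double-stranded DNA regardless of sequence, with DNase and antibody-omission controls. Define bodies by the Pdd1p homologue, and calculate background-subtracted ratios for both DNA labels in the same regions. An antibody ratio above 1 beside a DAPI ratio below 1 would show the same reversal. Back it with FISH once you identify a repeated eliminated element.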